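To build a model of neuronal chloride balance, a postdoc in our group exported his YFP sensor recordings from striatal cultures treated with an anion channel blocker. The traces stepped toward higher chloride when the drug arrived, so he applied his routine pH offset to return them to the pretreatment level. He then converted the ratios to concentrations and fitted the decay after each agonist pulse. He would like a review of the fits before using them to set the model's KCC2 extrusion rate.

The extrusion rate depends on whether that offset removed real chloride. A channel blocker may depolarize neurons, increasing entry by other routes. In that case his concentrations are too low, and continuing influx could make the decay look like weak transport.

He should restore the original traces and repeat the drug application with bath chloride reduced to about 8 mM by gluconate replacement. A step that goes away points to influx. One that remains suggests acidification or an optical effect. A pH indicator is worth adding, as the solution change can move pH.

He also needs current-clamp measurements with and without drug, and a chloride reversal potential from gramicidin patches. Wherever voltage exceeds reversal, the model needs passive entry that tends toward [Cl]out × 10^(Vm/59), using millivolts at room temperature.

Depolarization is not a firmly established cause of such steps, so he should see whether clamping voltage abolishes his. He can then refit, treating baseline, peak and recovery separately and comparing other blockers, since this one might also inhibit KCC2.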